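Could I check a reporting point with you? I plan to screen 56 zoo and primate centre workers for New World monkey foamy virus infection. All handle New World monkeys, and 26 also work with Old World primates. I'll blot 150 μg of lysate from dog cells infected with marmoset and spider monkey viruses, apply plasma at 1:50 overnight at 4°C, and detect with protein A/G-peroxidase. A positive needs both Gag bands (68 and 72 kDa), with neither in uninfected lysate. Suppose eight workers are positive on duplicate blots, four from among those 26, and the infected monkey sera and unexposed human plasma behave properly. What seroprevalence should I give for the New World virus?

If your figure turned out to be wrong despite clean controls, the first place to look would be the identity of the virus that raised the antibodies. Old World foamy viruses do infect primate handlers, and neither unexposed plasma nor uninfected lysate would reveal cross-reacting antibodies to them. If that explained all four positives with mixed exposure, your estimate would halve to 4 of 56.

That is unlikely here. Gag is poorly conserved between the long-separated New and Old World lineages, and cross-reaction on blots is generally weak, which is why separate antigens are needed. Your own numbers agree: 4 of 30 workers without Old World duties are positive (13%), against 4 of 26 with them (15%). These groups are too small to exclude an occasional cross-reaction, but there is no sign of the excess it should produce, and it cannot readily explain the first four unless they had earlier Old World contact.

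The other thing your controls cannot tell you is whether antibody means continuing infection. Foamy viruses usually persist, but a blot records an immune response, and showing persistence would take detection of viral DNA or virus. This affects your wording while leaving the seroprevalence unchanged. Reactivity to dog proteins, which concentrated plasma and a heavy lysate load might encourage, is well covered by requiring the Gag doublet and its absence from uninfected lysate.

I would report a seroprevalence of 8 of 56, or 14.3% (exact 95% confidence interval about 6 to 26%), defined as antibody to New World monkey foamy virus Gag using marmoset and spider monkey antigens. Give the two exposure groups alongside it, and keep all eight positives in the numerator. Blotting those eight against Old World antigen would be a useful addition, but you do not need it to report that figure.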